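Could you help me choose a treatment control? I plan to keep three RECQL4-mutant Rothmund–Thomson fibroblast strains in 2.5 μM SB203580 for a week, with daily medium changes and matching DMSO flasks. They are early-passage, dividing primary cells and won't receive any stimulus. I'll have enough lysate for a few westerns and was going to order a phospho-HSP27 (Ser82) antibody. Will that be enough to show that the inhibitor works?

In cells like yours, 2.5 μM SB203580 eliminates the activated MK2 band without bringing phospho-HSP27 down. Your proposed antibody could therefore make a successful treatment look like a failure, so order one against total MK2.

Keep your feeding plan and harvest while the cultures are still cycling. Run each strain's DMSO and drug samples side by side. You need two MK2 bands in the control, and without them the comparison is inconclusive. Because isoforms can mimic this pattern, include lysate from a spare dish given 30 μM anisomycin for 45 minutes, plus a phosphatase-treated aliquot. The true activated band runs higher, grows with anisomycin and is erased by phosphatase.

The result you want is loss of that band in the drug lane while the lower band stays. This demonstrates drug action, though some p38 activity could remain. Should the upper band persist, check your stock and dosing.

Chasing the HSP27 signal with a higher concentration risks hitting JNK and other kinases. Proceed at 2.5 μM with every strain that loses the band.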